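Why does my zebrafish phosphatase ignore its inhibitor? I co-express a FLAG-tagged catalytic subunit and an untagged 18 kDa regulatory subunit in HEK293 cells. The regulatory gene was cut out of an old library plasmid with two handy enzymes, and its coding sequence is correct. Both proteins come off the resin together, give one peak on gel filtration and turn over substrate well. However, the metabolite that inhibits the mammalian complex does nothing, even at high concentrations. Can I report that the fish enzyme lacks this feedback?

Not yet. First establish that your regulatory subunit has its N-terminus. A restriction fragment can bring along a few bases ahead of the start codon, and these may shift initiation to a later methionine. The shortened protein can become the main product and assemble normally while failing to regulate. Your FLAG resin selects only for the partner, and a correct coding sequence does not tell you where translation began.

1. Look for early in-frame methionines. A start at position n removes about (n − 1) × 0.11 kDa, so methionine 14 would cost only 1.4 kDa.
2. Reclone without the inherited bases. This is the most useful step. Choose another restriction site, or use a forward primer containing only a clamp, the cloning site, a Kozak element and the beginning of the coding region.
3. Keep the native second residue, even if Kozak optimization suggests alanine, and add no N-terminal tag. Either change could itself disturb regulation.
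4. Make a control that deliberately begins at the internal methionine. Sequence both plasmids from the promoter through the downstream junction.
5. Run the purified complexes beside your old preparation on a gel that resolves 1–2 kDa. Intact subunit should give one band above the control. A doublet or a matching band suggests truncation, and the darkest band may be the wrong one. Settle doubts by mass spectrometry or N-terminal sequencing.
6. Measure specific activity and metabolite dose response for the catalytic subunit alone, the intact complex and the truncated complex. If all three behave alike, investigate the construct before declaring feedback absent.

The evidence for this effect is limited, downstream initiation is an inferred explanation, and many leaders are harmless. Recloning is cheap, though, and these controls test your own case. A species difference becomes credible once a demonstrably intact complex still ignores the metabolite.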